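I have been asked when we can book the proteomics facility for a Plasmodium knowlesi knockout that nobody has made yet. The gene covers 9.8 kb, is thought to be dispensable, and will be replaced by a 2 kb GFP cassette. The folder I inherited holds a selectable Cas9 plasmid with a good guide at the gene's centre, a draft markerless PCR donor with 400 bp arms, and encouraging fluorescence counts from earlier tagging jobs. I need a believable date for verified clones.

I should redesign the donor with arms of at least 800 bp, keep the existing guide, and confirm the booking only after counting edited parasites.

The tagging counts are a poor basis for a schedule, because those arms would have sat beside the cut. Mine will be 4.9 kb away. There I can expect roughly a seventh of survivors to be edited with the draft arms, and roughly half with the longer ones. I see no reason to spend time on another guide yet. Without canonical end joining, cut parasites generally die unless they use the donor, which is probably why one cut can suffice.

My order of work is as follows.

1. I will confirm that each arm starts within 5 kb of the cut, since I have nothing to go on beyond that.
2. I will fuse the arms to the cassette one at a time with nested primers. At 3.6 kb, the product is under the roughly 6 kb at which I would switch to a plasmid donor.
3. I will transfect, select, and allow two to three weeks to reach 1% parasitaemia, rather than the 9-12 days typical of long arms beside a cut.
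4. I will then measure the GFP-positive fraction, p. Earlier fluorescence includes unintegrated donor, and neither a junction band nor speed of recovery tells me p.
5. I will screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of a positive. At one half that means five, so 8-12 should give spares.
6. I will check both junctions and loss of the gene in each, as wild type often lingers in bulk cultures.

My provisional date is thus donor construction, plus three weeks, plus our normal cloning and expansion time. The evidence behind these fractions is slim, and if the knockout grows slowly I may need to clone sooner and screen more.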